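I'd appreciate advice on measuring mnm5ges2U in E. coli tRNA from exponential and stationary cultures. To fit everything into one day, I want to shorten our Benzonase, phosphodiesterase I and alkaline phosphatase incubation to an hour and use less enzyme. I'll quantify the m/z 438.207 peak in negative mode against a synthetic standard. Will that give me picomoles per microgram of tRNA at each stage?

It will give you a minimum. Even extensive digestion leaves a few percent of mnm5ges2U as dinucleotide, and you should expect more under milder conditions, although time, dose or other protocol differences could be responsible. An unknown share also becomes a +154 Da product. Your standard measures neither.

Start by scanning one digest from beginning to end for m/z 744.232 and 592.2 (±0.2), as well as 438.207. Authenticate the new peaks by their isotopes, modified-base fragments and absence when enzymes are run alone. Only if both are negligible can the usual curve stand for the total.

Failing that, it is worth trying to add the three amounts, each calculated as area over its own response factor. With responses assumed equal, the answer is semiquantitative. See whether it survives changes in incubation time and enzyme dose. Then test recovery with a measured quantity of modified oligonucleotide, and validate a different digestion if too little returns.

Track the three forms at both growth stages, use no preset correction, and quote free mnm5ges2U as a lower bound until the remainder is accounted for or proves negligible.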